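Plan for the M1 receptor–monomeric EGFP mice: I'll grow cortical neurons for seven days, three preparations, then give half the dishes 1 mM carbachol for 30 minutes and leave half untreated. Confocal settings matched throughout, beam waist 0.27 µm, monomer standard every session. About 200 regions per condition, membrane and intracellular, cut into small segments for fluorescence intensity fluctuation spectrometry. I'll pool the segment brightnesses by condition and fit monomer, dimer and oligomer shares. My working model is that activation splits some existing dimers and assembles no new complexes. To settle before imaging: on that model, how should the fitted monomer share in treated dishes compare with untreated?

Let's start with a receptor carrying one EGFP. When a dimer splits, we keep the same fluorescence but spread it over two independent particles. The variance falls relative to the mean, so the segment's brightness moves towards our monomer standard. Some EGFP is dark, making some dimers look monomeric already, but that applies to both groups and shrinks the difference without reversing it.

Now let's follow the receptor through thirty minutes of saturating carbachol. It can stay on the surface, gather in coated pits or enter endosomes. Little should be degraded that soon, and EGFP on the cytoplasmic tail escapes the acidic lumen. Could we lose the new monomers by selective internalisation? Their preferential removal would have to match their production, and we sample intracellular regions too, so leaving the surface needn't mean leaving our dataset.

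The stronger worry is that several monomers in a vesicle smaller than our 0.27 µm beam waist look like one bright oligomer. That could dominate a variance calculated over a whole region. But we cut regions into small segments, so a punctum sends only its own segment into the bright tail, while the others still report diffuse receptor. To cancel a gain of, say, ten percentage points, new puncta would have to move a comparable share of the distribution out of the monomer peak. That takes widespread clustering, whereas we expect partial internalisation with much of the receptor remaining diffuse. Some dilution of the effect is likelier than reversal.

So, on your model, we expect a higher fitted monomer share in treated dishes, with a lower dimer share and no real increase in oligomers. We should keep the balance of membrane and intracellular regions similar between conditions, and check any enlarged bright tail against the images for vesicles before reading it as assembly.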